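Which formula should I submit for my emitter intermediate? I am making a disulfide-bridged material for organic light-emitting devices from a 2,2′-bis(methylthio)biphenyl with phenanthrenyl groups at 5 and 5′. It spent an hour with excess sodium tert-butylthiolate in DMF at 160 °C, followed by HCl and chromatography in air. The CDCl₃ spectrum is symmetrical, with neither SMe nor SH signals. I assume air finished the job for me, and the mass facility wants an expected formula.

Submit three formulas, and put the dibenzothiophene first. Under those conditions, a 2,2′-bis(methylthio)biaryl can lose one sulfur and close to that ring system as its main product. It would have equivalent halves and no SMe or SH signals, just like your disulfide, but would weigh 32 units less.

Start with the sulfur count, since everything else depends on it. From the monoisotopic starting mass M, calculate M − 28.031 for the dithiol, M − 30.047 for the disulfide and M − 62.019 for the dibenzothiophene. Request high resolution with soft ionization, and allow for any adduct. If the lightest species could be a fragment, get sulfur analysis on the purified solid.

While you wait, locate the protons ortho to the central biaryl bond. They show only small couplings, up to about 2 Hz. Ring closure turns them into deshielded bay protons, at roughly δ 8.6 with large polycyclic substituents, whereas a twisted dithiol or disulfide should resonate further upfield. Compare similarly substituted compounds. Phenanthrene has its own signals in that region, so use two-dimensional NMR to separate them.

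Next, treat a little product with borohydride. Reversible reduction to a thiol indicates a disulfide, while the dibenzothiophene should come back unchanged.

For firm proof, build a reference from the preformed ring. Brominate dibenzothiophene at 2 and 8, which correspond to your 5 and 5′ positions, perform a Miyaura borylation, and install the phenanthrenyl groups by Suzuki coupling. Then overlay the spectra.

These checks matter because the evidence for the closure is thin, and its mechanism, scope and temperature threshold are unsettled. If you have lost a sulfur, further air exposure will not deliver your target. Return to the methyl sulfide, try less heat or less time, and follow the sulfur count as you go.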